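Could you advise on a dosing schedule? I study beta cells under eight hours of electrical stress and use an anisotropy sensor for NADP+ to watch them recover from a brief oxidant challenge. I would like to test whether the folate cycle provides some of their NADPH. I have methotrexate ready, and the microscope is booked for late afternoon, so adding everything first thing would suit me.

Start the stressor in the morning, but add methotrexate seven hours later, leaving one hour before imaging. All-day methotrexate can give a false negative, perhaps because it inhibits NAD kinase and stops stress from enlarging the NADP+ pool. Keep the stress at eight hours so the adaptation develops. Subtract baseline anisotropy from the final washout value and compare with stressed vehicle controls. Expect a lower plateau with a similar half-time, so leave the fitted endpoint free. The mechanism is unproven, and measuring NADP pools would test it.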